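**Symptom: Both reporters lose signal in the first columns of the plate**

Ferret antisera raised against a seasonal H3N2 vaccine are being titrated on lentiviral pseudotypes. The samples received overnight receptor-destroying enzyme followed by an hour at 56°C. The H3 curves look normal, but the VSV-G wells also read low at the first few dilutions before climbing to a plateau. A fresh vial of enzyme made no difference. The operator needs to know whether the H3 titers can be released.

Properly treated ferret serum can still inhibit VSV-G particles nonspecifically. This dip therefore does not show that preparation failed, and further digestion may only waste serum.

**Fix:** Repeat the series with RdPro, a modified RD114 envelope, alongside VSV-G and H3. Include several immune sera and their pre-immune bleeds, keeping cells, backbone and treatment unchanged. Express each background-subtracted signal as a percentage of that virus's background-subtracted no-serum signal. Judge flatness against the spread of no-serum wells.

**Interpretation:**

- If RdPro holds near 100% and pre-immune bleeds spare H3, release the titers. The dip is probably confined to VSV-G.
- If RdPro drops too, look for cytotoxicity or general inhibition.
- If pre-immune bleeds reduce H3 entry, look for leftover inhibitors or previous exposure.

Without RdPro, normalize to no-serum wells and assess specificity from the paired bleeds.

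**Prevention:** Qualify the control for each species before setting pass criteria. Start with RdPro for ferrets and either envelope for mice. Support for these defaults is limited, so confirm RdPro's flatness yourself.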